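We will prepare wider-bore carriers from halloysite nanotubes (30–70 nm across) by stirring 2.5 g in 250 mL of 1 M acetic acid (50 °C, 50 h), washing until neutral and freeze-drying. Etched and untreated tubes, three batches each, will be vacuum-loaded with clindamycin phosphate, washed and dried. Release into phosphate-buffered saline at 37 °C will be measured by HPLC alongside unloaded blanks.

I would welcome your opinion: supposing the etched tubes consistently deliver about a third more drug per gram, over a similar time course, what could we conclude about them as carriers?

If this work misled you despite consistent batches and clean blanks, the likeliest place would be the step from more drug delivered to a wider bore, because HPLC cannot see where the drug was held. Fifty hours in warm acid might have broken or perforated the walls, creating new binding surface that you mistook for interior space.

For that to explain a third more drug, the damage would have to be substantial. Acetic acid is weak, about pH 2.4 at 1 M, and at 50 °C it slowly attacks the alumina lining while largely sparing the outer silica surface. Collapse is mainly a concern with strong, hot mineral acids and extensive aluminium loss. Your gain also needs little etching. As a rough estimate, widening a 15 nm lumen to just over 17 nm adds a third to its volume while removing only about 3% of the wall of a 50 nm tube. Serious damage is therefore unlikely, and a similar release time course is reassuring, since drug on exposed debris would tend to wash off or emerge as a larger burst.

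The treatment could also alter adsorption or aggregation, through surface cleaning and freeze-drying. That could contribute to a gain of this size, particularly as phosphate esters bind to alumina. It would affect your explanation, but the extra drug delivered would still be real.

You could conclude that the etched tubes are higher-capacity carriers under these conditions, delivering about a third more clindamycin phosphate per gram with no evident change in release kinetics. The same dose would need about a quarter less material. Modest lumen widening is a plausible explanation, and I would describe it that way until electron microscopy or nitrogen sorption confirms it.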